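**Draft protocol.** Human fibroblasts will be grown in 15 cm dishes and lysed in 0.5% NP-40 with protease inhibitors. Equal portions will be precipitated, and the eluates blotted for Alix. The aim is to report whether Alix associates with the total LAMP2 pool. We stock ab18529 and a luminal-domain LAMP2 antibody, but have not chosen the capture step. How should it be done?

**Comments.** Detergent might seem likely to break the association, but 0.5% NP-40 is mild enough to preserve Alix binding to at least one LAMP2 isoform.

Capturing from a family of similar proteins goes wrong when one member is credited with another's partners. That is the danger with ab18529, which can recover LAMP2A along with LAMP2B. The error requires a claim about a single isoform, though, and yours covers them all. An ordinary pan-LAMP2 pulldown answers it.

1. Precipitate with the luminal-domain antibody, alongside matched IgG.
2. Wash in 0.15% NP-40.
3. Blot inputs and eluates for total LAMP2 and Alix.
4. Report any enrichment over IgG as co-precipitation with LAMP2.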